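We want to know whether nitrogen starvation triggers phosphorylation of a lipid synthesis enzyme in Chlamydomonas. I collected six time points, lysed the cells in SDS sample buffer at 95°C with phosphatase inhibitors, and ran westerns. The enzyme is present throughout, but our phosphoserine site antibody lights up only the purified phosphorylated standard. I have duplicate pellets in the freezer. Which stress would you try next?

Use those spare pellets before changing the stress. Even with inhibitors, hot SDS extraction occasionally leaves a protein detectable while eliminating its phospho band. Your standard skipped extraction, so it cannot warn you.

Disrupt the duplicates with glass beads in chilled Triton buffer plus inhibitors, and keep them unheated after adding sample buffer. Blot equal amounts beside the matching hot lysates, then compare phospho-to-total ratios. If signal appears only without the hot extraction, verify it with phosphatase and redo the time course that way. Evidence for this effect is narrow, so your site needs its own test.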